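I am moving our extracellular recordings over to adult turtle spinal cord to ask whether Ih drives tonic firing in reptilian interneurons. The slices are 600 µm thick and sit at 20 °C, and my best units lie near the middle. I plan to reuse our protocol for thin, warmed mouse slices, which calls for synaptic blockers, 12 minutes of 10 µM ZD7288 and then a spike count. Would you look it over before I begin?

Your 12 minutes comes from thin, warm tissue, while these cells are buried in a thick, cool slice. In broadly similar spinal preparations, ZD7288 can take 70–90 minutes to remove nearly all Ih. Counting early could make incomplete block look like a species difference.

That estimate is tentative and may not transfer to turtle, so measure your own. Patch a few interneurons at your recording depth, at 20 °C and your normal flow. Apply 1.5-second steps from about −60 to −130 mV throughout wash-in, measuring Ih as the steady-state current minus the instantaneous current. Graph 1 − I(t)/I(baseline) and find where it stops rising near full block. Allow for 90 minutes and possibly longer. An unchanging spike rate cannot give you this answer.

Use that duration for your extracellular runs, with synaptic blockers throughout, and count spikes in its final five minutes. A fall to one fifth of control or less counts as inhibition. Interleave equally long vehicle runs, watch waveforms, and allow for off-target effects when interpreting silence.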